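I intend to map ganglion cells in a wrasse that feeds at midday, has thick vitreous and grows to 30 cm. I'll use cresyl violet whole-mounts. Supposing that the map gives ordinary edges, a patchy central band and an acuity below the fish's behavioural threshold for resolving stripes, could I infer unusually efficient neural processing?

Your method needs access to covered material, and coverings can silently defeat a reagent. In sputum RNA preparations, bacterial DNA survives cleanup, probably protected by unbroken cell walls. Here gel could similarly keep cells from the dye, lowering anatomical acuity. Behaviour usually falls short of anatomy, so the reverse suggests undercounting.

In triggerfish, vitreous lingering on the central meridian weakens staining, probably leaving the streak patchy and its peak two- to threefold low despite normal edges. Suspect this in your wrasse, and check whether the band is paler than the periphery. If so, clean another retina thoroughly, without scraping, and confirm uniform staining before comparing its acuity with behaviour.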